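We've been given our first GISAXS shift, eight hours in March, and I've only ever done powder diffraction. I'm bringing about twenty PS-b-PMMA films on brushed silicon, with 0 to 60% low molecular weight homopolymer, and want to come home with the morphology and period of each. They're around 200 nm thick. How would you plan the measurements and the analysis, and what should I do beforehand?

I'd measure every film at three incidence angles: below the polymer's critical angle, between it and silicon's, and above both (about 0.10°, 0.15° and 0.25° at 10 keV). Allow an hour for setup and silver behenate calibration, then 15 minutes per film, neat diblock first. Start with one-second exposures, moving sideways between them because PMMA damages easily.

Take horizontal cuts along the bright Yoneda band. The spacing is 2π/q for the first peak (multiply by 1.155 for standing cylinder pitch). Ratios of 1:2:3 suggest standing lamellae, and 1:√3:2 standing cylinders. Lying domains and spheres need refraction-corrected 2D indexing. Follow the primary peak from the neat film, because heavy loadings of very short homopolymer can lay cylinders flat even on a normally neutral brush, adding a lower-q peak that mimics 15% swelling.

Beforehand, image everything by SEM or AFM, cleave 15 mm squares without edge beads, and pack a brush-only blank. Ask your beamline scientist about automated alignment and covering 0.05 to 1 nm⁻¹.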